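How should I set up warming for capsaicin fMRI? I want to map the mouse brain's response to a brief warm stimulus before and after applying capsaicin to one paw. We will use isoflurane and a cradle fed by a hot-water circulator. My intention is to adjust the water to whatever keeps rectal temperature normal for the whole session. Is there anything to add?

Yes, change how you deliver the heat. Depending on the cradle, normal rectal temperature can conceal a potentially noxious 45 °C or more under the belly, with the back near 35 °C. Suspend the mouse on a grid in a chamber with separately heated floor and shell and air at 36.0 °C, which removes that hot spot. Keep rectum, back and belly at 36.3 ± 0.5 °C. Before considering your present cradle, measure belly contact directly over its pipes with probes calibrated inside the magnet. If any site reaches about 40 °C, use the chamber.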